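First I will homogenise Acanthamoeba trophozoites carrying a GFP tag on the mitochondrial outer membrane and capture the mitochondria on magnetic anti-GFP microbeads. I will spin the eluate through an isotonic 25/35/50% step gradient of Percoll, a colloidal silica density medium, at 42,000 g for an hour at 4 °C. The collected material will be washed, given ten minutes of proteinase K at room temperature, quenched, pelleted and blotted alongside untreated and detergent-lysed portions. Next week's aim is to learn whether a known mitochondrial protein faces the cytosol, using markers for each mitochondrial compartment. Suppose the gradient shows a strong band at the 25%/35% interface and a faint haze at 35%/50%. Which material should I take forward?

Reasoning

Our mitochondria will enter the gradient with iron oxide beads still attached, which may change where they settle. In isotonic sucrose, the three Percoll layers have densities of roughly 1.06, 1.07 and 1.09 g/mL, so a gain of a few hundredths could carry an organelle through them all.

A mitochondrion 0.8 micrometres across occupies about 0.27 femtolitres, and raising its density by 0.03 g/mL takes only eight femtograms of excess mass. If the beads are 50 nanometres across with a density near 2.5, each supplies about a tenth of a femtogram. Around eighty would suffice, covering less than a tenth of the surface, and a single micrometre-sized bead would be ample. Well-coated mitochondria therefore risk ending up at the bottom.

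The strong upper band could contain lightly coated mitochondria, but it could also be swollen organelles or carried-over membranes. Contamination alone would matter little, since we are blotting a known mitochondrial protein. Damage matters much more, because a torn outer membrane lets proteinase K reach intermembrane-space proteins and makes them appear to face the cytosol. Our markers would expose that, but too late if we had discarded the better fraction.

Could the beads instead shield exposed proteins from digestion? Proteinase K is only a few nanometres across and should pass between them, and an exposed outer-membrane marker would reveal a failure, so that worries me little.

Is there any sign, then, that a better fraction exists? My bead arithmetic rests on an assumed size, density and loading, so it cannot say where these organelles actually settle. The pattern in the tube is better evidence. We will have selected the input by a mitochondrial tag, and it gives one strong band with only a haze beneath. If beads were dragging much of it down, I would expect conspicuous material lower in the tube.

The order of the steps also helps. Digesting surface proteins might alter what clings to the mitochondria, and hence their density, but ours meet proteinase K only after leaving the gradient. It cannot have moved any of them into the haze.

We should take the strong 25%/35% band and carry on with the wash, digestion and blot. I am confident that it is the right material. As already planned, we should interpret the target only if the intermembrane-space marker survives protease alone and disappears when detergent is added.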